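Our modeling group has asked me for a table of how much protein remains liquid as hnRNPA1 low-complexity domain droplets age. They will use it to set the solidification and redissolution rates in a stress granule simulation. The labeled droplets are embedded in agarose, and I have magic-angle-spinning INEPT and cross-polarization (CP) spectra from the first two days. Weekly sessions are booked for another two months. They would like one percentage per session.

A quick conversion of INEPT area to percent liquid could hand them a redissolution rate for something that never happens. Over weeks, that signal can grow and sharpen despite accumulated solid, probably because the remaining liquid protein tumbles faster and loses less magnetization during transfer.

I therefore need proton and carbon transverse relaxation times, T2H and T2C, at every session, plus a fresh sample to cover the early ages. With total transfer delays tH and tC, the relative mobile population is approximately area / exp(−tH/T2H − tC/T2C). I will supply that, allowing about 10% intensity uncertainty between sessions. I cannot label the first point 100% liquid, since solid can form within hours.

CP gets its own curve, because it may level off while INEPT keeps climbing. Protein with intermediate motion may escape both, so I will not force a constant sum.

Labs disagree about the late rise, so I must check it here. Before anyone fits redissolution, I will confirm that droplets persist and run supernatants from parallel samples on gels, looking for fragments or increasing intact protein.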